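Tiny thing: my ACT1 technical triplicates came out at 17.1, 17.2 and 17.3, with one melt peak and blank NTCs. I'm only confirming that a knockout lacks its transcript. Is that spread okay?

Yes, that's fine. A standard deviation of 0.1 cycles is comfortably within the usual limit of about 0.2 to 0.3, and the single melt peak and blank NTCs are what you want.

Go ahead and compare your target with the wild type, where it should amplify clearly while the knockout gives nothing or only a very late signal. Use primers inside the deleted region, and if a late signal appears, check its melt peak and a no-RT well before reading it as transcript.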